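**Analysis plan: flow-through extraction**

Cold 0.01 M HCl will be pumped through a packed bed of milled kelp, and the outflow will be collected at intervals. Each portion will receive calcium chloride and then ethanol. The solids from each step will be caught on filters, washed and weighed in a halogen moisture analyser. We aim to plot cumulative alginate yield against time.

The curve will be built from sugar measurements. Calcium solids from weak acid can be mostly non-alginate, with more fucose than mannuronic acid, so filter weights may exaggerate yield severalfold. That magnitude is uncertain and will be checked at each interval. Because alginate can escape calcium, both solids will be hydrolysed beside a known alginate, analysed by anion-exchange chromatography and named by composition. Each contributes alginate equal to dry mass × 0.907 × its combined, recovery-corrected mannuronic and guluronic acid mass fractions. Running totals will be divided by the dry kelp loaded.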